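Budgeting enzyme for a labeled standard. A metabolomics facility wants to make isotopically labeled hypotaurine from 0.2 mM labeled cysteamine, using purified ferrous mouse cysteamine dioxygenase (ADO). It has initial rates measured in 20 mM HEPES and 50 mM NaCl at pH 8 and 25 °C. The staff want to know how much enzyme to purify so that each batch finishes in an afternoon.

Add glycerol to 55% by volume before budgeting, because plain buffer demands roughly seven times more enzyme. Glycerol raises kcat/KM, apparently by favoring two-point binding of cysteamine to the iron. Small additions achieve little, while sucrose, PEG-200 and bovine serum albumin inhibit. Support for the effect is limited, so first measure hypotaurine formation at 0, 40 and 55%, aerating gently and calibrating in each medium. Well below KM, kcat/KM = v/([E][S]). Using the best value, about 97% conversion in t seconds requires a molar ferrous enzyme concentration of 3.5/((kcat/KM)t).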